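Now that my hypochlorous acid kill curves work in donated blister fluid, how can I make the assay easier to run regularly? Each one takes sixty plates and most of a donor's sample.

Move the reaction into a 96-well plate and count by drop plating. A 100 µL reaction is enough for each contact time, so with blister fluid at 10%, five times in triplicate use just 150 µL plus controls. Keep your present proportions and order of addition, because the ratio of chlorine to organic load largely determines the kill.

At each time, transfer 20 µL into 180 µL of your validated neutraliser, then make tenfold dilutions with a multichannel pipette. Spot 10 µL of each onto well-dried square plates, and count spots with about 3 to 30 colonies before they merge. Six samples at six dilutions fit on one plate. Spots only detect down to 1,000 CFU/mL of reaction, so also spread 100 µL of neutralised sample wherever you expect near-complete kill. You should need ten to fifteen plates altogether. If colonies run together, tilt the plate and let the drops form tracks.

Freeze the fluid in single-use aliquots at −80°C, pooling donors if consent allows and donor variation isn't your question. For routine screening, a substitute would spare it further. Try suspending the inoculum in casein/soy peptone broth and adding albumin, for a final 2 g/L peptone and 0.3 g/L albumin. Low albumin alone overstates killing, probably because peptides consume chlorine more readily. This roughly mimics 10% acute wound exudate, so check it against your blister fluid at a dose giving partial kill. Diluted serum is another option, matched by kill curve rather than total protein.

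Before switching, run both formats side by side, including fresh and thawed fluid. Use polypropylene plates and dispense the hypochlorous acid just before use, since small volumes lose chlorine quickly in open reservoirs.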